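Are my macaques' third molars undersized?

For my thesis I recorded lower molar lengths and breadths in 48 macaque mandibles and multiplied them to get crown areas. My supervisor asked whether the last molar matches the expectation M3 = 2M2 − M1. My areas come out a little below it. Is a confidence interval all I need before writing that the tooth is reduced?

Run the lengths too. Breadth changes along the row, so the same tooth can fall below expectation in area yet above it in length, and neither is known to be the better measure. For each mandible, compute D = (M3 − 2M2 + M1)/M1 both ways, then bootstrap a 95% interval for each mean. Report both directions, and write plain "reduced" only if both intervals are below zero. Otherwise, look at the breadth ratios. How often the sign flips across species is unknown, so let your own spreadsheet settle it for these monkeys.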